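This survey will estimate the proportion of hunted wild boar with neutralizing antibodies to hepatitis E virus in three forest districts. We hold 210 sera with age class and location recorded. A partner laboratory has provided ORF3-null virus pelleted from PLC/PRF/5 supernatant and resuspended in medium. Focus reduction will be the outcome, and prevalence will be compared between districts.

The producer line is the detail that matters. Virus leaving PLC/PRF/5 cells keeps an antibody-blocking envelope without ORF3, and pelleting does not remove it. Used as supplied, it would push every district's apparent prevalence toward zero.

We will therefore incubate the stock in 1% sodium deoxycholate at 37°C for 2 hours, then collect it on a 50 kDa polyethersulfone filter (about 3,300 × g, 10 minutes). Toxicity in a processed medium blank will trigger buffer exchanges.

Because support comes from a single strain and few sera, testing will begin only after local validation. Known positive boar serum must neutralize treated virus dose-dependently, negative serum must not, and both will also be run against mock-treated virus. Treatment must also move the RNA peak to denser iodixanol fractions.

After retitration, we will pilot 100 focus-forming units with fourfold serum dilutions for 1 hour at 37°C. Animals reaching 50% neutralization at a prespecified dilution will count as positive. District proportions and confidence intervals will describe anti-capsid activity, with no claim about protective immunity.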